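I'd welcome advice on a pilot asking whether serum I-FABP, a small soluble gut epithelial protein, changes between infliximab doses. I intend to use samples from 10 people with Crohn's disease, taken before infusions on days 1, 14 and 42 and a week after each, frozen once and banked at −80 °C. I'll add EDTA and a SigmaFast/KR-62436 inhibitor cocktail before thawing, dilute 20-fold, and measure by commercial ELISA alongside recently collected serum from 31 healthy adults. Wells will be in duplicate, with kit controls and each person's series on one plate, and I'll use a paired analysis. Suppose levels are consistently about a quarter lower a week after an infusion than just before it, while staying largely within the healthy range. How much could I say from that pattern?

Let's follow an I-FABP molecule. It leaves a damaged or shed enterocyte, enters the blood and is cleared by the kidneys within minutes to tens of minutes. Each sample therefore captures recent release. Meals or hard exercise could move that, but would need to differ systematically between infusion and follow-up visits to create our pattern. We can check the collection records.

Next it sits through clotting, freezes, waits at −80 °C and thaws once. Might it unfold or aggregate and escape the antibodies? This small soluble protein should tolerate one cycle well. More decisively, both members of each pair get the same treatment, so proportional losses cancel. We would need an extra 25% loss only in post-infusion samples, and a week's difference in storage cannot plausibly supply that. Storage matters somewhat more when we compare with recently collected healthy serum.

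Then it is diluted 20-fold. A rough 0.5–2 ng/mL becomes 25–100 pg/mL, which is low on some kits' curves. We should confirm that this is quantifiable and dilute less if needed, although noise near the floor would blur a consistent fall rather than create one.

We can say that serum I-FABP is about a quarter lower a week after infusion than just before it, a credible within-person change even inside the healthy range. That fits a temporary reduction in enterocyte injury or turnover and justifies a larger study. It does not establish that infliximab caused the fall, that the mucosa healed or that I-FABP can guide dosing.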